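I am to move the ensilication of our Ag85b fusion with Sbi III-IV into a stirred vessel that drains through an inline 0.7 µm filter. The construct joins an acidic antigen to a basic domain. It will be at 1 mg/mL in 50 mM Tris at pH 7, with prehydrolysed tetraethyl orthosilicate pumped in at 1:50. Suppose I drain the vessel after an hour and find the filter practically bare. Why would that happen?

I shouldn't start by blaming the vessel. In Tris at pH 7, this fusion can give essentially no filterable powder despite its basic domain, and almost the whole batch can run through. I would save the drained liquid and assay it.

The reason is unsettled. The protein may be too weakly attracted to negatively charged silica. The remedy is firmer, since 50 mM glycine at pH 7.4 captures this fusion almost completely and it remains active in vitro after release. Glycine might help silica grow, or it might just buffer so weakly that the pH falls.

Adding 20 mM magnesium chloride to the Tris would mislead me, because it makes more precipitate while most of the fusion stays uncaptured.

I'll run duplicate 1 mL reactions in glycine with protein-free blanks, noting the pH after adding the silica precursor. After an hour, I'll spin at 14,500 × g, wash with 200 µL of water, and assay both liquids against buffer-matched standards. Once I have confirmed capture and filter retention, I'll run the vessel in glycine at that same reaction pH.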